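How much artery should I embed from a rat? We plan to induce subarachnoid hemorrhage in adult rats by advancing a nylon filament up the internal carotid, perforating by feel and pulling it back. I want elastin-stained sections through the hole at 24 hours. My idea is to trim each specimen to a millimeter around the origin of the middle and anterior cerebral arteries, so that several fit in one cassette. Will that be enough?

I wouldn't trim that closely. In mice, the filament can leave through the proximal intracranial internal carotid before reaching the bifurcation, or through the proximal anterior cerebral artery. That makes it a risk in your rats, although the mouse frequencies can't be assumed to apply. Any blindly advanced filament may exit somewhere unintended, and feel won't locate it. Your trimming could discard the hole.

You can check in 6–10 freshly euthanized rats, with your usual strain, surgeon, filament and head position. Leave the filament in after perforating, remove the skull cap and gently open a gap between brain and skull base. Follow the filament from the carotid canal under a microscope, note its exit, and cut it before lifting the brain.

For histology, try collecting the entire intracranial carotid with a middle cerebral stump and the proximal anterior cerebral artery, though this isn't proven to deliver an intact tear. If any mapped exit is away from the bifurcation, section the full length from the proximal end. If none is, concentrate on the bifurcation, but still embed everything.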